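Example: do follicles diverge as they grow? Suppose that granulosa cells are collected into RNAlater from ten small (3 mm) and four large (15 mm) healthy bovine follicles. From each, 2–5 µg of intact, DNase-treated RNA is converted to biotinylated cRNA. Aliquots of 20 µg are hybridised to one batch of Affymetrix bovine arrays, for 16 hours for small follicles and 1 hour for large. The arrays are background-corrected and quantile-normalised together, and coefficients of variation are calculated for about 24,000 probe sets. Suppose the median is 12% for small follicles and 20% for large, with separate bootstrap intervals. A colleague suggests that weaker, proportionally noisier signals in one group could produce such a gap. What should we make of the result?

Let's start with what the array method assumes. It was built for complex cRNA mixtures hybridised for about 16 hours, giving even scarce transcripts time to accumulate on their probes. Our intact RNA and 20 µg aliquots suit it, but the large follicles got only one hour. Far from equilibrium, binding grows roughly with time, so many of their specific signals could be several-fold weaker, and up to sixteen-fold for the slowest. Background doesn't fall in proportion, and small differences in timing and mixing matter more.

Is that enough? If we treat the variances as additive, moving from 12% to 20% needs an extra noise component of 16%, since 12² + 16² = 20². That is quite plausible here, especially because the median of 24,000 probe sets lies among modest or weak signals.

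We might hope that quantile normalisation repairs this, but it only matches intensity distributions. Stretching dim signals stretches their noise too, while hiding the original dimness. Nor do the bootstrap intervals help, because a systematic technical difference survives resampling.

So our colleague's explanation is the likeliest one, and we can't read the gap as follicles diverging with growth. Hybridisation time is completely confounded with size. We can inspect raw intensities, background and present calls, and see whether the gap shrinks among the brightest probes, but the real remedy is to hybridise both groups for 16 hours on fresh arrays, using leftover cRNA if available. Only a gap that persists then, at matched intensities, would support greater biological variability.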